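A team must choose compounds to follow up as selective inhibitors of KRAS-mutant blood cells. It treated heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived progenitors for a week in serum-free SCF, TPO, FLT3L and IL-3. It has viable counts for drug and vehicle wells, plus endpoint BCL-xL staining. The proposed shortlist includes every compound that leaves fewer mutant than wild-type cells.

Question 1: Could an inactive compound make this shortlist?

Yes, it could. With IL-3 present, untreated mutants already tend to yield fewer cells, although they survive and cycle better than wild type in SCF plus FLT3L. The proposed rule credits the drug with the medium's effect.

Question 2: How should the compounds be ranked?

For each genotype, divide the treated count by its own vehicle count. Then divide the mutant fraction by the wild-type fraction. Values reproducibly below one suggest selectivity. Retest candidates from equal starting numbers in SCF plus FLT3L with and without IL-3. Poor viability may make the lean medium too variable for the whole screen.

Question 3: Would raised BCL-xL show that the hits overcame a survival advantage?

No, because staining describes only the cells that lasted the week. Measure death by Annexin V/7-AAD, keeping dying cells in the analysis. Evidence for the reversal is narrow and labs disagree, so confirm its direction in vehicle wells from independent differentiations.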